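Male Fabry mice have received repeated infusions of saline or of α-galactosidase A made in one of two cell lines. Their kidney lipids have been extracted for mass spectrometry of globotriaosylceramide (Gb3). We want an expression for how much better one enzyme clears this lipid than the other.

Write untreated kidney Gb3 as N + H, where N is non-hydroxylated and H carries one or two extra ceramide hydroxyls. Enzyme leaves a fraction f of N but barely touches H. The ratio of totals is therefore (f₁N + H)/(f₂N + H), which approaches one as both enzymes improve. With H roughly equal to N, fractions of 0.05 and 0.15 give 0.91, concealing a threefold difference. Omitting H recovers f₁/f₂.

So measure all three classes, compare enzymes on the geometric means of each mouse's non-hydroxylated sum, and report both hydroxylated classes separately as remaining storage.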